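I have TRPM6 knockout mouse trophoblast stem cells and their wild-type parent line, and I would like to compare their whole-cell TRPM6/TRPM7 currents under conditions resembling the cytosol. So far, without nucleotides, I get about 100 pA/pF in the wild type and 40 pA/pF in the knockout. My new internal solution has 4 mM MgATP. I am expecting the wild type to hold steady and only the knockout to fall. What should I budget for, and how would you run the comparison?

Budget for both currents to shrink, to about 40 pA/pF in the wild type and 6 pA/pF in the knockout. A steady wild-type current would fit the MgATP insensitivity reported for overexpressed heteromers. In these cells, though, TRPM6 lowers sensitivity only about twofold.

The fraction remaining is 1 / (1 + ([MgATP]/IC50)^h). Use an IC50 of 3.2 mM for the wild type and 1.5 mM for the knockout, with 1.8 as a starting value for h. At 4 mM, that leaves roughly 40% and 15%, respectively.

Your concentration is within the cytosolic range of about 2–7 mM, so keep it if you can resolve the smaller currents. First interleave pilot recordings of both lines with and without MgATP, at equal free Mg2+. Read each at +80 mV after about 400 seconds, and fit your own titration if the ratios miss these estimates.

Leak will matter most in the knockout, so check for outward rectification and suppression by high internal Mg2+. Set group sizes from the 4 mM recordings. A large drop in the parent line does not mean that it has lost TRPM6.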